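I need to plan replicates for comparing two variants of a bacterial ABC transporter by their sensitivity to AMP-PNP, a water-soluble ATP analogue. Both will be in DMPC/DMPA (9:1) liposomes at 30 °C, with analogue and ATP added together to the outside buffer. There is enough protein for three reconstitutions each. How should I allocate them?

An externally dosed, embedded target makes me think about access, since an agent that is kept out gives falsely weak responses in every replicate. Gently isolated leaf hairs look short of pectin after brief staining, probably because intact walls delay the dye. Likewise, an inhibitor travelling through the bilayer can need about 30 times the dose in my lipids that it needs in POPE/POPG, possibly from poor penetration.

But the lipid has to lie on the route. AMP-PNP binds the nucleotide sites straight from water, and any site that the added ATP reaches is open to it too.

I'll keep DMPC/DMPA, make three independent reconstitutions per variant, run ordinary dose curves at fixed ATP, and treat each reconstitution as one replicate.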